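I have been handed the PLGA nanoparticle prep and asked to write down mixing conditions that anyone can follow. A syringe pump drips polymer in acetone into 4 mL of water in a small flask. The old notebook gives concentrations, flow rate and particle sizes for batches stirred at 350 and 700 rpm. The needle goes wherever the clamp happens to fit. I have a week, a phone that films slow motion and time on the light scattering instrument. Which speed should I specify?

First I need to vary the needle's height above the liquid together with the speed. A fall of a few centimetres can mix a drop five to eight times faster, whereas doubling the rpm gives about three to five times. The wandering clamp could therefore outweigh the speed difference in that notebook. I can't just raise the needle and assume a gain, either, because with weak stirring there may be none.

So I'll clamp at 0, 2 and 3.5 cm and run each at 200, 400 and 800 rpm, four times over. For each run, I'll backlight the flask in a flat-sided water bath and add one drop of equivalent base to acidified methyl red and thymol blue, filming at 240 frames per second. Mixing time is when the standard deviation of normalised green intensity gets 95% of the way to its final value.

Those rough ratios come from one geometry, so my own timings and their scatter will decide. Then I'll check size, polydispersity and yield, since fastest may not be best, and specify both height and speed.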